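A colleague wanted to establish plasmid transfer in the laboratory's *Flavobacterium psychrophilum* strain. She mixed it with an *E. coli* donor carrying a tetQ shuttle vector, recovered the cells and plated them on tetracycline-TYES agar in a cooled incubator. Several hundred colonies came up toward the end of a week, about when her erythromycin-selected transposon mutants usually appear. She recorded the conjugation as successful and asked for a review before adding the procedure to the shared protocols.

Recipients of this species that have acquired nothing can form hundreds of colonies on tetracycline-TYES by the sixth or seventh day. Her plates could therefore look the same whether the mating worked or failed. The familiar timing offers no comfort, because the 5–7 days that erythromycin-selected mutants need overlaps the arrival of this background.

The most useful change is to the marker. She should put aac(6′)-aph(2″) in place of the tetQ coding sequence, under the existing expression signals, and plate on gentamicin at 10 µg/mL. Transconjugants should then appear in around 3–4 days.

Because support for this comes from one strain on one medium, she should also mate her recipient with the same donor lacking the plasmid, matching cell numbers, agar batch and incubation. She should inspect both sets daily, pick while the control is empty, restreak beside the parent and extract the plasmid. Similar counts on both sets would mean that the selection tells her nothing.

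She can screen her existing colonies, but may find no positives. The protocol should wait.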